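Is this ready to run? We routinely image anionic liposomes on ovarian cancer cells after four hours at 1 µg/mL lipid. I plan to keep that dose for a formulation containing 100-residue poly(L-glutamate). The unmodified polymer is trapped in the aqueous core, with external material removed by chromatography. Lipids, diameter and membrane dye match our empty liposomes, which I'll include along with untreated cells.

Best answer: Adding a long, hydrated polymer while keeping the old dose makes me ask where the chains end up. Packed onto the outside by their ends, they can block binding that the naked particle would have managed, probably by forming a brush. With poly(L-glutamate) in one ovarian cancer line, that means about a tenfold loss, against about a tenfold gain when it is adsorbed over poly(L-arginine). Matching size and lipids wouldn't protect you from that.

Both effects need polymer on the face that meets the cell, though. Yours is behind the bilayer, has no anchor, and has been cleared from the surrounding solution. An approaching cell meets your ordinary lipid surface, so go ahead at 1 µg/mL with the controls you've listed.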